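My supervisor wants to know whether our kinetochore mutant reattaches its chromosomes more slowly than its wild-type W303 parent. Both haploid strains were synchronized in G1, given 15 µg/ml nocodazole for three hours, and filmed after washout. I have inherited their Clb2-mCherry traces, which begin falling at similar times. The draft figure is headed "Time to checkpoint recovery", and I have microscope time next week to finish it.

Above all, I need to see whether Mad2 is still localized in each cell at the moment its Clb2 starts dropping. Even in wild type, something over half of complete degraders may slip after this treatment, so matching curves could conceal quite different attachment states.

Next week I'll film both strains with Mad2-GFP added, beginning in G1 and taking about eleven slices 0.3 µm apart. Onset will come from smoothed, background-corrected Clb2 averaged over mother plus bud. Arrested cells get their own tally, as do those losing less than half within 90 minutes.

For Mad2, I'll take each cell's peak after deconvolution, maximum projection and Laplacian-of-Gaussian filtering. Anything above 1.1 times the top G1 value at onset counts as slippage, and anything below as satisfaction. I'll vary that cutoff and compare both fractions and timing between strains. As Mad2 is indirect evidence, I'll also check segregation of a marked chromosome.

Meanwhile, the heading becomes "Onset of Clb2 degradation (APC/C activation)", with a note that attachment is unmeasured and slippage may dominate.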